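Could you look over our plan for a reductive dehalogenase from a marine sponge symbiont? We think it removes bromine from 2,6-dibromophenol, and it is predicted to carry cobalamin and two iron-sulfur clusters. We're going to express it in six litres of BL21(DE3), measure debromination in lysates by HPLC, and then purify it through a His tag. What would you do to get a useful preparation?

Hold off on the six litres. BL21(DE3) can give little activity with enzymes of this family, and ordinary DH5α can do much better. That advantage is established only for the chloroform enzyme TmrA, so test yours in small cultures.

Put the codon-optimized gene in pTrcHisA and try both strains, each with and without pRSFDuet-BtuCEDFB. This B12 uptake helper can raise cofactor loading and activity in DH5α even though the strain lacks the T7 polymerase its promoters call for.

Use Terrific Broth at 37 °C, supplying 1 µM hydroxocobalamin at OD600 0.4–0.6. When cultures reach 0.8–1.0, chill and seal them and purge with nitrogen for an hour. Add cysteine, ammonium ferric citrate and 1 mM IPTG, then shake at 15 °C for 12 hours. Exclude oxygen thereafter.

Measure early and overnight debromination from equal cell masses, with 2 mM each of titanium(III) citrate and methyl viologen, and run TmrA on chloroform as a control. Scale up the winner, purify, and determine cobalt per protein, where one mole per mole is full loading. If you can manage only one combination, choose DH5α with the helper.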